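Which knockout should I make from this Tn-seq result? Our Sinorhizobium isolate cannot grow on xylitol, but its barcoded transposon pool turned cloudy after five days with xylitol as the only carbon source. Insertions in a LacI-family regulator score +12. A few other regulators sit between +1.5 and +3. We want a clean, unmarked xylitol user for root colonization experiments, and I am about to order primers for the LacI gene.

**Best answer:** Order primers for a second regulator too, and build both single in-frame deletions and the double at once.

Fitness is roughly log2(final/initial abundance), with the typical gene set to zero. Your typical mutant never grew, so even a feeble grower could reach +12. Another repressor may still restrict part of the pathway, and a pool with one insertion per cell cannot show what removing both would do.

To find that partner, rerun the pool on related polyols, some used well and some poorly, plus glucose. List every regulator with xylitol fitness above 1 and t above 4. Favor one that scores strongly on another polyol but not glucose, and sits beside negatively scoring catabolic genes that could complement the winner's targets. Its deletion may do nothing alone, so don't make the double wait on it.

Compare lag, rate and final density against the wild type, in replicate, on each polyol. Keep a single if it matches the double. Evidence for this strategy is thin, and it cannot supply missing enzymes, but checking costs only two extra strains.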